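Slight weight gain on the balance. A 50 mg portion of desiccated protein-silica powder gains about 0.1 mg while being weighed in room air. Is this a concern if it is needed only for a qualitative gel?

No. A gain of 0.1 mg in 50 mg is only 0.2%, far below anything you could see on a gel. Dried silica normally picks up a little moisture from room air, so take the reading and carry on. Recap the stock promptly, and if you store it cold, let it reach room temperature before opening to avoid condensation.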